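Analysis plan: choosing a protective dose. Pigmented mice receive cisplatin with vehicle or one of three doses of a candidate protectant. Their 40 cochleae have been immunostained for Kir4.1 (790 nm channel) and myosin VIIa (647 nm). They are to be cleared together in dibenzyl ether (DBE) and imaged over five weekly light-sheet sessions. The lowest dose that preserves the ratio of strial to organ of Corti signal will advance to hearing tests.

We will replace the single clearing run with five. After one to two weeks in DBE, the stria develops nonspecific fluorescence at 647 and especially 790 nm, which can exceed real labelling even though the dyes survive. Damaged ears imaged late could look protected, advancing an ineffective dose. Randomised order and subtraction of neighbouring background would not remove this signal.

Each batch will contain all treatment groups and begin dehydration three days before its session. It will pass through graded ethanol and dichloromethane, spend about a day in DBE, and be imaged within a week of entering it. Nothing will be rocked, since that can rupture the organ of Corti. Uncleared ears will wait in PBS with azide, dark at 4 °C, a reasonable but untested hold.

Because the time limit rests on qualitative observations, every batch will include controls without primary antibody. We will plot their regional intensities against storage time for each channel. Ears stored beyond the onset of any strial rise will be excluded from dose selection.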